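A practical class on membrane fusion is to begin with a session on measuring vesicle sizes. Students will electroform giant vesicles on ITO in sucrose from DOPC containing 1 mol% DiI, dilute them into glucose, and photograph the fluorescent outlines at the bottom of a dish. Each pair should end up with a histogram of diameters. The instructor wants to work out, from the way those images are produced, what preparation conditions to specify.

Every diameter in the histogram comes from a piece of dried lipid film that has hydrated, swollen under the alternating field and closed around sucrose solution. In glucose of equal osmolarity, that vesicle keeps its volume but is denser than its surroundings, so it sinks into view. The preparation must therefore deliver both swelling and settling.

Swelling is the obstacle for DOPE/DOTAP carrying about 5 mol% head-labeled TopFluor-DOPE, which needs about 3 °C, three hours and increased amplitude to give a usable crop. Cold is also a sensible starting point when that DOPE/DOTAP mixture carries DiI. Here, however, the host lipid is DOPC with only 1 mol% dye, and it swells readily at room temperature. That satisfies the first requirement, and the two sugars satisfy the second.

The instructor should specify the normal uncooled protocol. Students dry a thin film, fill the chamber with sucrose and apply the usual DOPC field on the bench. They then transfer the vesicles into matched glucose, wait about half an hour, and measure each at its equator.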